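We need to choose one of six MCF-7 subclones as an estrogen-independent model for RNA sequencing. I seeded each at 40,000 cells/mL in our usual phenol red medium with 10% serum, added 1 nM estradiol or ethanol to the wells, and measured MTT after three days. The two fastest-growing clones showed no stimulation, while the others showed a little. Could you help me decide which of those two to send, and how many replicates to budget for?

Hold the sequencing until you have rechecked the phenotype. Breast cancer cells condition their medium with factors that mask estradiol stimulation, so your fastest growers may simply have accumulated the most. A flat result here demonstrates neither independence nor saturation by serum estrogen.

Reseed all six at 10,000 cells/mL. The next morning, take off all the medium and replace it with fresh, warm medium containing 1 nM estradiol or matched ethanol. Repeat every 24 hours through day three. Removal is essential, because larger doses, further doses and added volume leave the factors in the well.

Calculate (treated − blank)/(vehicle − blank) for each clone, and confirm by counting subconfluent wells. Include unchanged wells, a second density and a day-two reading, since the evidence comes from one laboratory and the gain differs between subclones.

Drop any candidate that now responds. Test those that remain flat for growth in stripped serum, because a claim of independence requires estrogen deprivation. Then budget for at least three independent cultures each of your chosen clone and a responsive comparator.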